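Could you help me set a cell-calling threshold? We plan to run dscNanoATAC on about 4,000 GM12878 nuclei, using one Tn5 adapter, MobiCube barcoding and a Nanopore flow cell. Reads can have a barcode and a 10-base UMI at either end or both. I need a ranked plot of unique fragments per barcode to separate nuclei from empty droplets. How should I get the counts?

The tempting first move is to reject reads with identical UMIs at both ends, since independent random tags should differ. In this system, though, about four in five dual-barcode reads match. You would lose around half your usable reads and could push real nuclei below your threshold.

Require a whitelisted barcode with no conflict between ends. Keep matching-UMI, different-UMI and single-barcode reads whose inserts align once. Collapse duplicates by cell barcode and mapping coordinates, using umi_tools dedup with --per-cell and --ignore-umi. Then rank those counts and set your threshold at the knee.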